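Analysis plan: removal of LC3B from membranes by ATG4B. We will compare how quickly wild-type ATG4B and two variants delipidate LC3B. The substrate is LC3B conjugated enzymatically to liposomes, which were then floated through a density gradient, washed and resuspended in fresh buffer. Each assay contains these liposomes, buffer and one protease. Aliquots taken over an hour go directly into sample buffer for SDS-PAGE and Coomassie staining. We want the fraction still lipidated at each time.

We will quantify the two LC3B bands directly in each unfractionated aliquot.

This requires the fast band to represent lipidated protein. That assumption can fail in mixtures containing ATG7 and ATP, which generate soluble AMPylated LC3B that can migrate with LC3B-II. Such mixtures call for pelleting the liposomes and running a control without ATG3. Our substrate, however, was floated and washed, which left the soluble intermediate behind. The protease assay supplies neither ATG7 nor ATP to make more, so a further separation would add handling without improving the measurement.

For each lane, we will subtract local background, confirm that the signals lie within the linear range and calculate:

**% still lipidated = 100 × fast band / (fast band + slow band)**

A time-zero aliquot will define the starting value, and substrate incubated without protease will show whether the conjugate is stable. We will estimate initial rates from the early, linear part of each curve and compare the variants with wild type at matched enzyme and substrate concentrations.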